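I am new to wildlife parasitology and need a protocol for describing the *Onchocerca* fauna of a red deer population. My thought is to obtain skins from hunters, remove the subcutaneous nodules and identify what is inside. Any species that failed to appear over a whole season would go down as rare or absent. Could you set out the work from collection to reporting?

Build the work around access to freshly skinned animals. When a red deer is skinned, nodules of *O. jakutensis* come away on the hide, whereas nodules of *O. flexuosa* remain on the body, mostly in the fascia covering the back muscles. The basis is direct observation of visibly infected wild deer in Switzerland, with no counts comparing the surfaces, and you should assume it applies to your population. With skins alone, you could list *O. flexuosa* as absent without having looked where its nodules are.

1. Agree with the hunters that you will attend skinning, and give each hide and its carcass the same number.
2. Examine the flesh side of the hide across the lower back and thighs, and remove the nodules.
3. Examine the carcass fascia from the shoulder blades back to the sacrum, then over both thighs, and remove those nodules as well. Include every animal, whatever its hide showed, because mixed infections occur.
4. Release the worms at 58 °C in 10% v/v subtilisin solution at pH 8.0, containing 2 drops of Mollescal-C per 10 ml. Allow small nodules 2 hours to begin with.
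5. Preserve the worms in 70% ethanol and identify them by microscopy.
6. Sequence nd5 for confirmation. It usually matches the morphology, and can expose an infection you overlooked.
7. Since you want the whole fauna, also shave pieces of carpal and sternal skin, about 8 × 10 cm, and digest them for up to 12 hours to recover free worms. *O. skrjabini* makes no nodules, and *O. flexuosa* can occur in deer in which you find none of its nodules.
8. For each species, report the number of positive deer out of those examined, and name the tissues searched.

Change your request to the hunters before the season opens, and base the species list on deer whose hide and carcass you have both inspected.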